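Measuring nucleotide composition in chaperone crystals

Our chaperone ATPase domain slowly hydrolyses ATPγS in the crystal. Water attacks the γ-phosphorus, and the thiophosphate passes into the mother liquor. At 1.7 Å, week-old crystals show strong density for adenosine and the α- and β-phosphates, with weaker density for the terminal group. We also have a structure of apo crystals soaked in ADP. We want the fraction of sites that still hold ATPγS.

A soaked reference can mislead when the attacked phosphorus stays bound. Product formed in place may then keep an inverted pose that added product does not reproduce, and fully aged analogue co-crystals are needed. Here the attacked phosphorus leaves as thiophosphate. Neither phosphorus of ADP undergoes inversion, so use the soak as usual.

1. Refine without ligand and calculate an omit map, so that the starting model does not dictate the answer.
2. Superpose the ADP structure using active-site residues to place the product, and build ATPγS into the density.
3. Assign occupancy q to ATPγS and 1 − q to ADP, since the strong shared density supports a filled site.
4. Estimate q from the terminal thiophosphate, which only intact analogue contributes. Restrain its B-factors to resemble those of neighbouring atoms, because occupancy and B-factor trade off.
5. Repeat from high and low starting values of q to check convergence.
6. Inspect the difference map for remaining errors, then report q as the approximate fraction of sites holding ATPγS.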